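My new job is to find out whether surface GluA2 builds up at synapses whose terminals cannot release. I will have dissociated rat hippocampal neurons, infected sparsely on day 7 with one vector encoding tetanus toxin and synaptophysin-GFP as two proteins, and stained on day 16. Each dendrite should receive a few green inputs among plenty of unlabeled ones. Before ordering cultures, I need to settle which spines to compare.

I can trust clearly green terminals to be silenced. The reverse inference is the weak one: these cultures contain many terminals with neither intact VAMP2 nor visible GFP. Since VAMP2 is the fusion protein the toxin destroys, I can't call a terminal active just because it is dark, and tightening my threshold won't help. Every silent input counted as active would eat into a real GluA2 difference, perhaps enough for me to miss it.

So I need sister coverslips with a virus that makes only the reporter. They get infected on day 7 and stained on day 16 too. On both sets I'll pick spines in clear contact with a green terminal, and compare their GluA2 within each preparation. That keeps toxin away from my controls, and both groups of inputs come from the kinds of neuron the virus favors.

The price is losing the shared dendrite and accepting possible differences in network activity, for a safeguard that hasn't been measured against the neighbor design. I'll pay it, and order enough coverslips for both viruses.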